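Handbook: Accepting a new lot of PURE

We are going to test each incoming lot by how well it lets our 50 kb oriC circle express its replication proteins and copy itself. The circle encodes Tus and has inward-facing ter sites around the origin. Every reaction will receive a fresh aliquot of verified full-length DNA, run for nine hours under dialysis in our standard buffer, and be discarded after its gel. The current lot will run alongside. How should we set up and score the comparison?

Use the standard buffer. Smaller DNA byproducts become a problem when a circle like this is passed from one bulk reaction to the next, where they appear after about two rounds and call for 8% dextran. Here each reaction begins with verified DNA and ends after one incubation, so nothing is carried forward.

1. For each lot, assemble 10 µl of PURE with replication-compatible buffer, 7.5 nM T7 RNA polymerase, RNase inhibitor and chaperones. Add the circle to 50 pM. Matching the inputs makes the yields directly comparable.
2. Add 60 nM RecG, 0.5 U/µl RecJ, 200 mU/µl exonuclease I, 60 mU/µl exonuclease III and 50 mU/µl exonuclease V. Together with Tus and the ter sites, these provide a workable way to limit aberrant products.
3. Dialyze against 150 µl of reaction buffer without tRNA across a 6–8 kDa membrane. This replenishes small substrates while retaining the proteins and DNA.
4. Shake at 500 rpm for nine hours at 37°C. Run both lots together so that they experience the same conditions.
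5. Dilute an aliquot fivefold into replication buffer containing supercoiling and repair enzymes and 0.2 mg/ml RNase A. Incubate for 15 minutes at 37°C. This brings finished circles into the form you will measure and removes RNA that would obscure the gel.
6. Run the samples on 0.5% agarose beside a dilution series of the starting circle. Quantify the full-length supercoiled band, since copying the whole circle is the job the lot must support. Some linear DNA and material in the well are normal.
7. Correct for the fivefold dilution and divide the output concentration by 50 pM to obtain the fold amplification.

Compare that figure between the two lots, and accept the new one if it meets the lab's usual yield criterion.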